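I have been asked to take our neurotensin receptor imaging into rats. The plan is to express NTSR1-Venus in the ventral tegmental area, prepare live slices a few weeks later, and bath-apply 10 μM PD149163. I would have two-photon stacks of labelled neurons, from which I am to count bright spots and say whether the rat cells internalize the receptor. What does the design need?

In mouse midbrain slices, this receptor is already punctate before any agonist arrives, so I will score every rat slice against its own predrug stack. I'll first try recovery in 1 μM SR48692, withdrawing the antagonist at imaging. Mouse slices still respond clearly afterward, though the benefit is unproven. Each pilot rat will therefore supply slices recovered both ways, counted blind before and after agonist. If pretreatment reliably increases the response, or reduces starting counts without delaying or weakening it, I'll adopt it. If not, I'll leave it out.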